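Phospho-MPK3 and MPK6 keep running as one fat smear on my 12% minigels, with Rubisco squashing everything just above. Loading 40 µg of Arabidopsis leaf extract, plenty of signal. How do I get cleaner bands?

Load less and run a lower percentage gel for longer. I'd use 10 to 15 µg on a 10% gel. MPK6 runs at roughly 46 kDa and MPK3 at 43 kDa, so on a 12% gel they stay crowded beneath the Rubisco large subunit at about 53 kDa. At 40 µg there is enough Rubisco to distort both, and you have signal to spare.

Run at 80 V through the stack, then 100 to 120 V, letting the dye front run off until the 25 kDa prestained marker reaches the bottom. Use fresh running buffer, wide wells and a small sample volume, ideally 10 to 15 µL. Spin the extract hard before adding sample buffer, and fill empty lanes with 1× sample buffer to keep the bands straight.

Some of the merging may simply be saturated detection, so look at your shortest existing exposure first. If it shows two bands, use a less sensitive ECL substrate or dilute the primary further, say from 1:2,000 to 1:4,000 for anti-phospho-p44/42. On the next gel, run 5, 10 and 20 µg of one strongly induced sample beside an untreated control, and keep the lowest load that shows both clearly. A faint third band just below MPK3 is usually MPK4 or MPK11.

If the bands still smear at low load, check the Ponceau stain. Streaking throughout the lane suggests salt, lipid or degradation, so make fresh, cold extract with protease and phosphatase inhibitors, or clean it up by acetone precipitation. If they are sharp but too close, try an 8% or longer gel. Rubisco depletion is rarely necessary and adds handling during which you can lose phosphorylation.

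Image the Ponceau before blocking as your loading record, and avoid cutting the membrane near 50 kDa, where it is easy to slice through MPK6. Actin is an awkward loading control here because it runs almost on top of MPK3.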